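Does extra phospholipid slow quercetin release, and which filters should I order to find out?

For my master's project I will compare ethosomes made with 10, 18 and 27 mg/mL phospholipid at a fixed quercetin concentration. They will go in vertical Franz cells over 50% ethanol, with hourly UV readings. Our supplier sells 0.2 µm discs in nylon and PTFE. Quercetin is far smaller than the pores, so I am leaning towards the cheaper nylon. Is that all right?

Two filters can give nearly identical rates for dissolved quercetin and opposite answers about which ethosome is fastest. Nylon and PTFE do exactly that. A formulation at your top lipid level leads on PTFE but trails on nylon, where its release is some three times slower. With nylon, you could write that extra phospholipid sustains release when the filter had produced the trend, and a speedy solution control would seem to back you up.

Pore size doesn't protect you. At the same rating, nylon keeps back more quercetin and delays its first appearance, even from solution. Why the rich formulation suffers most remains unsettled.

PTFE does better on both retention and lag, which is the reason to prefer it, even though nobody can call its rates exact on that basis. Order the hydrophobic 0.2 µm type and leave the discs for 60 minutes in a 1:1 mix of ethanol and water by volume. Measure all three ethosomes and a solution on it in replicate, and answer your lipid question from those curves.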